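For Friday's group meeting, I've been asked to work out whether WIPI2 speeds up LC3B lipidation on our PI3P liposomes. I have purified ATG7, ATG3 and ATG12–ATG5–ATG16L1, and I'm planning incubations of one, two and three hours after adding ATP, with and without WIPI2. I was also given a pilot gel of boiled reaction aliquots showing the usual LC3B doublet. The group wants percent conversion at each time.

I can't assume that a growing fast band means growing lipidation. AMPylated LC3B, the soluble intermediate made by ATG7, can share that position. If it builds up in the slower reactions, I would understate what WIPI2 does. Subtracting a constant won't help, because productive reactions may use it up.

So the boiled aliquots won't do, and I need fresh samples with intact membranes. Each gets about 180,000 × g for 30 minutes, with identical handling times. I'll take off the whole supernatant promptly, match the two fractions' volumes in sample buffer and load them equally. Percent conversion will be 100 times the fast pellet band over the summed LC3B in both fractions.

I'll also leave ATG3 out of a parallel series. Any fast band there should stay soluble. Leaving out ATP stops activation too, so that control alone would falsely reassure me.

The overlap was seen with a TECPR1 ligase, and I don't know how large it will be with ATG16L1. The soluble fast band's share of total LC3B at each time will tell me.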